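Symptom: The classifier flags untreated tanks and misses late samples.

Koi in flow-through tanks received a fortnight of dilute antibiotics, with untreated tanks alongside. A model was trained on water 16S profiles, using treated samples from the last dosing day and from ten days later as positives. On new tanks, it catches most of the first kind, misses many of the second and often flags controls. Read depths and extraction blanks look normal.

Suspect the later labels. Water can resemble controls within a week of washout although skin stays altered, so half your positives may lack a signal.

Using training tanks at equal read depth, run Bray–Curtis PERMANOVA against same-day controls for each date, permuting whole tanks. Keep positives only where treated-to-control distances exceed control-to-control and baseline distances. Relabel control-like sets "no detectable disturbance", drop ambiguous ones and retrain. Check that held-out scores fall after washout. Fading times are poorly established, and a negative result does not show that the koi have recovered.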